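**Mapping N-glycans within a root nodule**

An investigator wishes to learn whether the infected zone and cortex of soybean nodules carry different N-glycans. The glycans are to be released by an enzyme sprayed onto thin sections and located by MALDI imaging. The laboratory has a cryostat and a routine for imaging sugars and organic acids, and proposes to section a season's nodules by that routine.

The decisive choice comes before any section is cut. Fresh-frozen soybean nodules yield no identifiable N-glycans, while nodules fixed in formalin and embedded in paraffin yield dozens. Carrying over the metabolite routine can thus waste both the harvest and the instrument time. I am inclined to blame the washing out of glycoproteins that have not been crosslinked, and I would not be surprised if a suitably modified frozen protocol could also succeed. The following is a workable starting procedure.

1. Fix whole nodules in 10% formalin for 24 hours. Material snap-frozen at harvest is acceptable if it is then fixed.
2. Rinse, dehydrate and clear the tissue, and embed it in paraffin at 60°C.
3. Mount 7 µm sections on conductive slides, remove the wax and rehydrate.
4. Retrieve antigens by steaming for 30 minutes in citraconic buffer close to pH 3.
5. Place the slides directly in a desiccator to dry. Do not exchange the buffer for water.
6. Apply PNGase H+ (variant Dj) at 105 U/mL in 15 spray passes at 25 µL/min.
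7. Hold the slides at 37°C in a humid chamber for two hours, coat with matrix and acquire the images.

Steps 5 and 6 together give more glycan compositions than PNGase F after a water exchange, with approximately twice the number of core-fucosylated forms. The enzyme is most active near pH 2.6, and my reading is that direct drying helps by leaving the section acidic.

Because laboratories obtain different outcomes, a local pilot should precede the main work. Treat matched frozen and paraffin sections with a single batch of PNGase H+, and add one water-exchanged paraffin slide to learn whether that step has an effect. Count the on-tissue glycans and examine their distributions. Commit the season's nodules to paraffin unless the frozen sections perform equally on both measures.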